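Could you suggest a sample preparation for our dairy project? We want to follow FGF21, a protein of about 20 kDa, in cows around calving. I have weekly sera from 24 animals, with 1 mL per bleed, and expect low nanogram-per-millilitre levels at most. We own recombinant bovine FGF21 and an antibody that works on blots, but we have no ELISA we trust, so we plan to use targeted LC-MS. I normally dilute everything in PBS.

Leave out the PBS this time. I would remove the bulk proteins with 60% acetonitrile, and that separation depends on diluting with plain water. In water, albumin becomes insoluble while many small proteins are still dissolved. Extra salt brings the small ones down at lower solvent percentages, so your FGF21 could go out with the pellet. I would not trust ammonium bicarbonate as a substitute.

Do not soften the treatment to 50%, where albumin has only partly precipitated. You need no urea either, since the solvent partly unfolds proteins and urea may hinder albumin removal.

Start with pooled serum, because you cannot assume this works for bovine FGF21 and the support for the salt effect is limited.

1. Dilute 100 µL of serum with 100 µL of pure water.
2. Add 300 µL of acetonitrile and mix well.
3. Give the tube 10 minutes in a sonic bath at 20 °C.
4. Spin it at 12,000 × g for 10 minutes.
5. Move the liquid to a fresh tube and vacuum-dry it, saving the pellet.

Run this on spiked pool at 45, 50, 55, 60, 65 and 70%. The solvent volume for a fraction f is 200 µL × f/(1 − f). Stain a gel to locate albumin, and use your antibody on both fractions, since a clean gel says nothing about where FGF21 went. Take the lowest percentage that clears albumin and keeps your target. If none qualifies, dilute the serum's own salt with more water before reducing the percentage.

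Next, spike your recombinant protein into one aliquot before precipitation and into another's supernatant afterwards. Digest both, subtract the unspiked signal, and divide the first result by the second to obtain recovery.

At your concentrations, budget for size exclusion before digestion. Prepare replicates too, as single measurements may vary by about a third.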